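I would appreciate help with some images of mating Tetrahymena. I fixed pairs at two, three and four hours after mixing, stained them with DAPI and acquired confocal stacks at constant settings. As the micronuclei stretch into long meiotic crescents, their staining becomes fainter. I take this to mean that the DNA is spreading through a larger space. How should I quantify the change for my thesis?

Your interpretation is reasonable, and DAPI is suitable. Faint staining becomes misleading in the Pdd1p bodies of developing macronuclei, around 12–14 hours after mixing. Those probably concentrate DNA despite their appearance and call for an anti-DNA antibody. Your series ends at four hours, well before new macronuclei exist, so you can work with the stacks you have.

1. Group micronuclei by shape and stage, because pairs do not develop in perfect synchrony.
2. Outline each micronucleus in three dimensions, including the thin ends of crescents. Exclude saturated images and nuclei that cannot be separated from the parental macronucleus.
3. Record its volume and its mean DAPI intensity minus nearby cytoplasmic background.
4. Multiply that corrected mean by the volume to obtain a measure of total signal.
5. Compare all three quantities across stages, and repeat with independent matings.

If the DNA is spreading out, volume should rise and mean intensity should fall while total signal stays roughly similar. If the total drops sharply, first check for clipped crescent tips, bleaching or uneven staining between slides.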